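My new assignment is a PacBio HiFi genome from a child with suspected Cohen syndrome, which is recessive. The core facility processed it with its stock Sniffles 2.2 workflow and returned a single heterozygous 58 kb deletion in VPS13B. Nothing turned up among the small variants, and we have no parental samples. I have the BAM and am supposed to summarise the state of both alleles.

I should check read depth across VPS13B and a few flanking megabases before assigning any genotype. The filter that worries me belongs to the software, so HiFi accuracy does not remove it. A deletion longer than 50 kb is rejected if its centre retains more than roughly two thirds of the flanking coverage. A heterozygous one already retains half, leaving little room for noise. This call could therefore be correct while a larger loss on the other allele is absent from the file.

I will choose a bin width using normal regions and convert depth to copies by doubling its ratio to the diploid baseline. Then I will compare the original calls with a run using `--long-del-coverage 1.5 --long-dup-coverage 1.1`. Each addition needs junction reads and matching depth boundaries.

A sustained rise deserves follow-up regardless, since large gains can remain uncalled with looser filters or another aligner. Without parents, I must phase any pair through reads or optical mapping.

Support for these settings is limited and comes from Nanopore data, so I will also try them on known HiFi positives.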